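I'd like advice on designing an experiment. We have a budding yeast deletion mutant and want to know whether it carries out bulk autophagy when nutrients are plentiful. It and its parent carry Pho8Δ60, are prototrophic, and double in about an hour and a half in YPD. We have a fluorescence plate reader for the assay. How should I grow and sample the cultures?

Design around the fact that you want a rate but will measure a quantity on hand. Every process that adds to or subtracts from that quantity gets a say. In mouse tumours, for example, a drug that protects an immune receptor from being clipped off can leave less of it on cells, probably because production and internalisation also change.

Your likely subtraction is growth, which dilutes activated Pho8Δ60 as autophagy generates it. An active mutant can then be indistinguishable from its parent in YPD. Neither equal doubling times nor a successful starvation control would protect you from that false negative.

Include cells that are fed but cannot divide. Keep three cultures per strain in log phase overnight, in synthetic medium if possible. Dilute to OD600 0.3, sample, and split, giving one portion 200 mM hydroxyurea and the other plain medium. Unlike rapamycin, hydroxyurea leaves TORC1 working. Collect 15–20 OD units at four and eight hours, and look for protein-normalised activity accumulating in the arrested mutant but not the arrested parent.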